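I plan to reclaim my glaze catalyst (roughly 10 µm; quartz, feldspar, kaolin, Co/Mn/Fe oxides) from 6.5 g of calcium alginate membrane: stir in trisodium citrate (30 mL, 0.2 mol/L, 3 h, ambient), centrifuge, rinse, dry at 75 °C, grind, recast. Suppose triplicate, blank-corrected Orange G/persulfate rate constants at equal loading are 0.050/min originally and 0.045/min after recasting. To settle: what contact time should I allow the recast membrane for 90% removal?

Let's follow one glaze particle through the recovery. It starts inside alginate held together by calcium, and then we surround it with 6 mmol of citrate. If the 6.5 g is wet gel containing a few percent alginate, it holds roughly a millimole of calcium or less, so there is ample citrate to loosen the network and free the particle.

For the rest of the three hours, its surface is exposed to a chelator. Could that strip or alter its cobalt, manganese and iron? Citrate can dissolve these oxides, but does so most readily with acid, heat or light. Our particle sits at room temperature near pH 8, and at 10 µm it has little surface for its mass. We would expect slight surface leaching at most. Centrifuging and rinsing then remove most of the citrate, and drying at 75 °C is too mild to transform the bulk minerals. After grinding, the particle goes back into fresh gel.

That recast state is the one we measured. Any damage from the treatment is already included in 0.045/min, which is 90% of the original value at equal loading. To push the required time beyond an hour, the constant would have to fall below about 0.038/min, so we have no reason to add a further penalty for citrate.

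Once in service, our particle also needs a continuing supply of persulfate. If that ran low, the curve would tail off. This would matter if the constants came from only the first few minutes, but nothing given suggests a departure from first-order decay.

So we write t = ln(10)/k = 2.303/0.045, which gives about 51 minutes, against 46 minutes originally. We should allow about 51 minutes for 90% removal, or 55 for a small working margin, keeping the dye concentration, persulfate dose, volume, loading and flow the same as in the rate measurements.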